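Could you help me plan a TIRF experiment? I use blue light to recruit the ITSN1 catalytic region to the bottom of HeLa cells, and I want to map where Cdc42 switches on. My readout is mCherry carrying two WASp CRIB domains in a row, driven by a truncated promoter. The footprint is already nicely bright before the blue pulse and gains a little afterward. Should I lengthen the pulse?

Check the reporter first. Directly adjoining WASp CRIB domains can settle on the plasma membrane before stimulation despite a weak promoter, probably leaving less room for a response. Footprint brightness alone cannot reveal this, so compare unstimulated confocal midsections with cells expressing free mCherry.

Build CRIB–mCherry–CRIB and dimericTomato carrying one CRIB. Both should relocate better than a plain single-domain fusion. They only partly prevent resting membrane binding, and the evidence on that binding is qualitative, so inspect them too. Drop any with a strong rim, then choose the best responder using your present pulse.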